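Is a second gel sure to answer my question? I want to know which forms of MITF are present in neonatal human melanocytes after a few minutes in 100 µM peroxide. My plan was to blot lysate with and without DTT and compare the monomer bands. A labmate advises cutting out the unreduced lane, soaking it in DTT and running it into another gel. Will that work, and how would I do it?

Yes, it will show which detectable species contain MITF. It has not been verified against an independent measurement here, so it won't give you their fractions of the total.

Your original plan can mislead. After peroxide, the MITF monomer band can almost disappear while larger bands emerge, yet reduction after separation shows most detected protein at or near monomer size. Getting the band back by reducing the lysate doesn't locate it, since all reducible forms then run together.

Your labmate is describing a diagonal gel:

1. Block free thiols with 100 mM N-ethylmaleimide for 5 minutes before lysing the cells.
2. Run 30 µg of unreduced protein through a 4–12% gel at 60 V.
3. Cut out the lane and give it 15 minutes at 65 °C in 400 µL of 500 mM DTT. Don't skimp, as getting the signal back can take 250–500 mM in practice.
4. Set the strip across a second gel, cover with reducing buffer, run at 80 V and blot.
5. Read spots on the diagonal as monomer and those below as protein freed from complexes.

Whether the discrepancy comes from monomer hidden from the antibody or from poor passage of large complexes into or out of the gel has yet to be tested.

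If your treated lane loses overall signal, also load treated and untreated lysates on both halves of one non-reducing gel. After running it, soak one half as in step 3 and the other identically without DTT. Blot and image them together, avoiding saturation. A higher treated-to-untreated monomer ratio with DTT means monomer was being missed. If the ratio remains low, the soak may have failed, so examine the upper bands and the well without assigning proportions.

Go ahead with the second gel, and report the species you find.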